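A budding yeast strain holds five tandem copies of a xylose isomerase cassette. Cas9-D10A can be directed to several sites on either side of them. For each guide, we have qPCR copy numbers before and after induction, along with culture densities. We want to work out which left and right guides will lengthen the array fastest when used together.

A nick breaks a fork, and restarting out of register adds repeats. Define each guide's strength, at its actual site, as copies gained per generation. Independent nicks would give r(pair) = r(left) + r(right). However, both act on one array, so write r(pair) = S × [r(left) + r(right)]. Two strong nicks can push S below one, even to zero, while an unequal pair can raise it to two or three. Therefore, combine your strongest guide with a moderate or even nearly inactive opposite partner. Evidence is sparse and S is unpredictable, so measure several pairs and keep the fastest.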